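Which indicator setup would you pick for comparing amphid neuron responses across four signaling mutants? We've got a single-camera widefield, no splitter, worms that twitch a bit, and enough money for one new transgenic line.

I'd make one line with cytoplasmic GCaMP6s under a promoter specific to your neuron, then cross it into all four mutants so they share the same transgene. It is sensitive enough for weakened responses and needs only one channel. Include mCherry in the same cells, ideally from the same transcript using SL2, so you can find silent neurons and check expression with a snapshot.

- Check whether the promoter depends on any of your four genes. In AFD, for example, gcy-8 needs tax-2 and tax-4 for full expression. If a mutant comes out dim, use longer exposures with matching wild-type controls.
- Inject at roughly 20 to 50 ng/µl, choose a moderately bright line with normal behavior, and integrate and outcross it if you can. Check that the insertion isn't closely linked to your genes. Keep and genotype dim animals during the crosses, since they may be your homozygous mutants.
- Record at 5 to 10 frames per second with 2×2 binning and low light, allowing a minute or two for adaptation to blue light.
- Control twitching with a snug microfluidic trap and about 1 mM levamisole for all genotypes, then register the images. Registration won't fix focus shifts, so set exclusion rules beforehand.
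- Aim for 15 to 20 worms per genotype over three days, with wild types each day. Report baseline brightness too, since altered resting calcium changes dF/F.

GCaMP6f is better if kinetics are the main question. A ratiometric cameleon handles motion better, but is only worthwhile if you get a splitter. Before spending anything, check the CGC for an existing integrated line.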